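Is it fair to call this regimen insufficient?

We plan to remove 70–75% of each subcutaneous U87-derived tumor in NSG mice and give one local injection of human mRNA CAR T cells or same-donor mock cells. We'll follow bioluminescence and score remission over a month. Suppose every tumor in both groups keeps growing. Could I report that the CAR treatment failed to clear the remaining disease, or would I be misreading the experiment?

Yes, that would be the right reading.

Remission does become misleading in this model after near-total resection, around 90–95%. There, locally injected unexpanded T cells without a CAR clear most or all tumors, so an effective CAR has hardly any room to do better. That design calls for briefly expanded cells, which lower the background only partly. For mRNA CARs, you would start with doses on days 0 and 5, compare burden with same-donor mock cells on days 2–8, and follow late outcomes as well.

You are leaving a quarter or more of the tumor behind. With that much remaining, these tumors grow despite a single dose of either mock or mRNA CAR cells. In the outcome you describe, no control mouse enters remission, so there are no control remissions to conceal a benefit. Had the CAR cleared tumors, you would have seen it.

Show the growth curves and remission counts for both groups, state the extent of resection, and report that one local dose did not clear bulky residual disease.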